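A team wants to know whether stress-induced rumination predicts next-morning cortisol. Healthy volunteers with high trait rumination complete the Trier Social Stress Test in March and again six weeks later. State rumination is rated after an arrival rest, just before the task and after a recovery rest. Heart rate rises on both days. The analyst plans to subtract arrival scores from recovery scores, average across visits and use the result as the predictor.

The second visit repeats a familiar stressor.

1. Why does that threaten the predictor? Reliable increases over arrival scores can almost vanish on repetition, even with a racing heart, so the average may misrepresent induced rumination.

2. Would negative differences show a reversed response? Not by themselves. Rumination can decline before the task and then rise unnoticed.

3. What should precede the cortisol model? Compare recovery scores with both earlier ratings, visit by visit. If neither comparison shows a mean rise or above-chance reliable increases at visit two, use visit one, provided its induction worked.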